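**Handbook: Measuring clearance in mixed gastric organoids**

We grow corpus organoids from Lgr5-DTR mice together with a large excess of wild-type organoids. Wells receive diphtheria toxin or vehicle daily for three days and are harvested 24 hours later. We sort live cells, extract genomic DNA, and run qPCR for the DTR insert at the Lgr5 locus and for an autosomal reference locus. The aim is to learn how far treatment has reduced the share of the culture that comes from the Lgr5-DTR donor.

A hasty report might dismiss this qPCR because of a problem that belongs to RNA. In the corpus of mice given three daily doses, Lgr5 mRNA can hold steady while chief cells almost vanish, apparently because survivors express more. Ablation there is judged by staining for gastric intrinsic factor. Experience varies between labs, so compare both readouts when starting animal work.

Our template is genomic DNA. Niche signals cannot raise the number of inserts per genome, so the standard calculation applies.

1. Run a dilution series for both primer pairs, because the formula assumes near-doubling in each cycle.
2. Include wild-type DNA alone, because background amplification would understate clearance.
3. Calculate ΔCt = Ct(insert) − Ct(reference) for each well to correct for DNA input.
4. Subtract the mean vehicle ΔCt to obtain ΔΔCt, since vehicle wells define the untreated share.
5. Report 1 − 2^(−ΔΔCt) as the fractional reduction in the donor's share. This covers all donor cells, because each carries the insert whether or not it expresses Lgr5.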